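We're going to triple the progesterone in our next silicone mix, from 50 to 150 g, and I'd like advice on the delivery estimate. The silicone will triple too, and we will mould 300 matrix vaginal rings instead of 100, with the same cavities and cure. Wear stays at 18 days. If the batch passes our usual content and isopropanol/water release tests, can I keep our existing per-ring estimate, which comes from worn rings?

Yes, keep it. Trouble arises when more progesterone goes into each ring. In same-size silicone rings worn for about 18 days, moving from 375 to 1500 mg adds almost no delivery, despite roughly tripling release in solvent.

Your extra drug goes into extra rings. Both 50 g across 100 rings and 150 g across 300 come to 500 mg apiece, so you aren't predicting across loadings at all. Make the larger batch, apply your normal acceptance tests and carry the existing estimate forward.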